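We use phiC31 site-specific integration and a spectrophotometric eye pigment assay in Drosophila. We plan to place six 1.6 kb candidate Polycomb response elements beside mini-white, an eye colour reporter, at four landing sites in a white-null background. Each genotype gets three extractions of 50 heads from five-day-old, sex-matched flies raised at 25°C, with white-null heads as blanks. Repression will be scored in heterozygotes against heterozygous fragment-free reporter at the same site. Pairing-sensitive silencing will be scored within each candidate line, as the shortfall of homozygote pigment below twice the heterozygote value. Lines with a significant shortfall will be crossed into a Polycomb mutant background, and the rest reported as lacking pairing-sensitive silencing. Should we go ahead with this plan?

Should two copies of mini-white give twice the pigment when nothing is silencing them? The scoring depends on that, yet White is a transporter of pigment precursors, and pigment levels off as other steps become limiting. If a heterozygote already reaches 60 percent of the ceiling, its homozygote can reach only 100 against an expected 120. That is a 17 percent shortfall with no silencing at all. Diluting the extract would not help, because the saturation happens in the eye.

Can the error run the other way? Paired copies can stimulate each other through transvection, to a degree that depends on the landing site. If the reporter alone would give three times the heterozygous value and a candidate cuts that to two, real silencing would be reported as absent. The fragment-free heterozygotes reveal neither effect, since they contain no second copy.

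Perhaps the Polycomb cross would correct these mistakes? It might eliminate some false positives, although eyes near saturation have little room to darken. The wrongly rejected lines would never be crossed, so their misclassification would stand.

What about ordinary variation in pigment? Age, sex and temperature are matched, white-null heads remove background absorbance, and comparisons within a site control for position. Three pools of 50 heads should resolve substantial differences, so I see no problem with the heterozygous repression test. Good precision would, however, make a shortfall caused by saturation look all the more convincing.

I would go ahead only after changing the pairing test, as I am confident that doubling is an unsafe expectation. Include fragment-free homozygotes at all four sites, and test each candidate's homozygote-to-heterozygote ratio against the control ratio at its own site. Also treat negative calls as inconclusive wherever control homozygotes approach full red pigmentation, because a repressed candidate then sits on a steeper part of the response than its control. Choose lines for the Polycomb cross from that comparison.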